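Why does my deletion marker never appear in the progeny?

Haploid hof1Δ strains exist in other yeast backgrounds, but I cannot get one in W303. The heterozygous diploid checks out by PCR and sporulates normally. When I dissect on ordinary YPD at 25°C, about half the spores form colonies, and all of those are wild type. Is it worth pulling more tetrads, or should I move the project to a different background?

You can probably stay with W303 if you change the plates. Some backgrounds do tolerate this deletion better, but in W303 its permissive temperature depends on the medium. The spores fail on rich medium at 25°C, and further cooling rescues only some. Most will grow at 25°C on synthetic glucose medium, though not at 30°C.

Put your next tetrads straight onto nonselective synthetic complete plates that cover all of W303's requirements: adenine, histidine, leucine, tryptophan and uracil. Give them four to seven days at 25°C, or longer if colonies are still emerging. You should find nearly as many marked colonies as unmarked ones, with the marked ones smaller.

Then go through your protocols and replace YPD wherever these cells would meet it, including master plates, mating plates and cultures for glycerol stocks. Established mutants grow extremely slowly on it. Save several independent small isolates early, and distrust any that look surprisingly healthy, as they may have adapted.

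The cause is not understood, and the evidence is limited to this gene and background. With another sick mutant, split the tetrads between media and compare recovery.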